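Empty plates seem to say that a bacterial library holds no oxidant-tolerant mutants. But a diamide dose chosen in broth can be about tenfold too high on agar, probably because a crowd of cells uses the chemical up while lone cells face a steady supply.

Equal marble counts seem to say that an anxiety drug does nothing. But mouse mothers with pups bury almost no marbles anyway, unlike the animals behind the usual baseline. I notice that both blanks come from expectations set elsewhere, and get blamed on the subject.

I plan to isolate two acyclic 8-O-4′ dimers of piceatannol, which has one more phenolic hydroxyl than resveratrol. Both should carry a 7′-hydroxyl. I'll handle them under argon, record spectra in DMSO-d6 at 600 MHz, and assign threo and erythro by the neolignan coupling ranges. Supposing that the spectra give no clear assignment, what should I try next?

My broth dose, or my usual mouse, would be the wide coupling gap of neolignans in chloroform. Without it, I might decide that both fractions were threo and that I had no erythro. Yet true resveratrol pairs give about 6.4 and 6.3 Hz in DMSO, probably because rotation blurs the difference. For piceatannol I can only suspect the same.

I won't turn first to ROESY or to capping the hydroxyl, since coupling and ROE fail even for the resveratrol 7′-ethers. I'll find C-7′ and C-8′ by HSQC and HMBC under matched conditions, and see whether one isomer has both 0.5–1 ppm higher, which marks threo in that series. Then I'll try acetone-d6, where the resveratrol alcohols give about 7.0 Hz for threo and 5.8 Hz for erythro. Even if the criteria agree, my assignment stays provisional until I've checked them on a known piceatannol pair.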